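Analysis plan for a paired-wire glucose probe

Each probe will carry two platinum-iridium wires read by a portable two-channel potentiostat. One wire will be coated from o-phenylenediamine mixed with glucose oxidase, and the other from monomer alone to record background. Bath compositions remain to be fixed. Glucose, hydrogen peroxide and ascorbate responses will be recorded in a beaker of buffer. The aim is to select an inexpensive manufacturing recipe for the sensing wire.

The reference recipe will contain 300 mM monomer and 5 mg/mL enzyme. Our first economy will be 1 mg/mL enzyme, which should preserve sensitivity. Monomer will then be lowered to 100, 30 and 10 mM, with six probes per recipe and concurrent 300 mM controls. Findings vary between laboratories and formats, so these controls will establish the direction of the effect in our probe.

The primary outcome will be the sensing wire's ascorbate current divided by its glucose current, at 1 mM each and before background subtraction. The lowest ratio will determine the recipe. We will not select on blocking or enzyme-to-monomer ratio, because dilute monomer can produce an excellent barrier with so little active enzyme that sensitivity falls by more than an order of magnitude. Subtracting background cannot restore that signal.

To explain differences, we will fit J = Jmax/(1 + KM/[glucose]) and divide each glucose slope by that wire's peroxide slope. Values far below 2% with normal peroxide responses will indicate an enzyme problem. Ascorbate rankings will be rechecked at lower concentrations.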